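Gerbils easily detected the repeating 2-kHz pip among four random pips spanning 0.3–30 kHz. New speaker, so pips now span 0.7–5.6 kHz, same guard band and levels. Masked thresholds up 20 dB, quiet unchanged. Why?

Most likely you made the masker harder by narrowing it. The same four pips now occupy 3 octaves instead of 6.6, so, assuming logarithmic spacing, they land near 2 kHz more than twice as often. That adds only about 3 to 5 dB of leakage into the gerbil's broad auditory filters. The rest is probably confusion, with the target no longer standing out. In humans such narrowing can cost roughly 20 dB despite the guard band, though gerbils may differ. Some of the old extreme pips may also have been barely audible.

Unchanged quiet thresholds argue against hearing loss or miscalibration at 2 kHz, but the speaker could still be distorting or too loud elsewhere. Record the masker alone at the head position and look for peaks or energy in the guard band. If available, interleave both ranges through the old speaker, where the same 20 dB gap would implicate the range.

To restore performance, use a speaker that covers the old range. Failing that, try two pips or a wider guard band, and allow several retraining sessions.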